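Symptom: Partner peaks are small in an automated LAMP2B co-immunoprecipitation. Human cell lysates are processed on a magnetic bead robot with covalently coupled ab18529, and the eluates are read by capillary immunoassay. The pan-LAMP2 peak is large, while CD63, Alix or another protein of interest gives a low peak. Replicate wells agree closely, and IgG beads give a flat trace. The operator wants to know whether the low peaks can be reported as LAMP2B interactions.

Possible cause: The beads may be collecting LAMP2A in quantity along with LAMP2B. Because CD63 and Alix associate with LAMP2A, it can account for small peaks of either. This behavior comes from ab18529, so automation does not remove it. Close replicates and flat IgG traces are expected either way, and the isoforms run together in the pan-LAMP2 peak.

Remedy: Steps 2 and 4 matter most.

1. Load equal aliquots of one lysate into wells containing ab18529, anti-LAMP2A ab18528, pan-LAMP2 or matched IgG beads. Use 0.5% NP-40 to lyse and 0.15% in the wash plates.
2. Assay every eluate separately with each isoform antibody, and for CD63, Alix and the protein of interest. A LAMP2A peak from the ab18529 well marks that capture as mixed.
3. Within one run and the linear range, calculate partner peak area over LAMP2A peak area for the two isoform captures. Comparable values suggest that LAMP2A is enough to explain the partner. They are not proof, since a tail antibody can compete with a binding protein.
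4. For mixed captures, rerun the plate using cells in which exon 9A has been targeted to remove only LAMP2A. Confirm LAMP2B and the partner in the starting lysate. Tagged LAMP2B with a free tail, at about endogenous abundance, is an alternative.
5. Report a LAMP2B interaction when the peak is retained without LAMP2A and absent without LAMP2B. A peak that goes away in the LAMP2A knockout is LAMP2A-dependent.

If edited cells are unavailable: Send both isoform captures for mass spectrometry. Regard proteins that favor ab18529 as candidates, assign no isoform to shared ones, and note the LAMP2A recovery in the report.

Limits: The supporting evidence is qualitative and confined to one human cell line, so check each lot. The isoforms might also associate with each other. Recovering LAMP2A with ab18529 from LAMP2B-null lysate confirms direct cross-reactivity. Assays that make claims only about total LAMP2 need none of this.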